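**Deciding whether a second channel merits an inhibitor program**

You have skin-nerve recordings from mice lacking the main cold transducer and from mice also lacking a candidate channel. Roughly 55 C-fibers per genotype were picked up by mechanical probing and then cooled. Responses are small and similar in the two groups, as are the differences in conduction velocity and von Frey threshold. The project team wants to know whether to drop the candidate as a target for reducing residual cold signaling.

**Risk:** These data cannot yet justify dropping it. The candidate might drive a scarce set of strongly firing fibers that neither sample included. Zero sightings in n units is compatible with a frequency of about 3/n, here over 5%. Such fibers can have unremarkable mechanical thresholds and conduction velocities, so agreement on those measures does not exclude them.

**Action:** Before deciding, search both mutants and wild types directly for cold responses.

1. Run the bath fast at 33–35°C. Holding at 30–32°C can mask units that activate in that range.
2. Divide the nerve into filaments showing C-fiber activity and one to five mechanical fields each. Set the gain on these so that small spikes register.
3. Scan slowly with a 1 cm³ ice cube held just clear of the corium. A hit fires briskly straight away and quiets soon after the cube leaves.
4. Enclose the field with a ring and check that it holds one unit. Rewarm, then ramp to about 7°C in 60 seconds.
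5. Check whether the unit is also mechanosensitive.
6. Count every filament, including blanks and multi-unit ones, and express incidence as positive filaments over all tested. Cover at least 100 per knockout, since hits may run to only a few percent.
7. Compare spike totals, peak rates, thresholds and static fractions (near-plateau spikes over all spikes, with the window read from the temperature record).

**Analysis:** Keep responder percentages tied to the mechanically found sample. Graph units by how they were found before combining them, as ice enriches for strong responses. Both samples must be tested from the same holding temperature.

**Decision:** If vigorous fibers persist in the single knockout but are missing from an equally searched double knockout, retain the candidate and test whether an antagonist suppresses them. So few units cannot settle the matter alone. If both searches give similar results across the mutants, the case for dropping it is stronger.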